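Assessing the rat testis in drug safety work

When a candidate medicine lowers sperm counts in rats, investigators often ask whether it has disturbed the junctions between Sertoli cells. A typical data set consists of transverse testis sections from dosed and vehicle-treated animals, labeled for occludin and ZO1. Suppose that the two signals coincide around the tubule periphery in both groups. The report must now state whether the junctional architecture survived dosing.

These images establish only that the proteins remain basal. The junctions form a net lying parallel to the tubule wall, and a slice across a net yields scattered points whether or not it is torn. Relying on sections therefore favors declaring a damaging compound harmless.

Continuity must be read face-on. Separate tubules from fresh testes, remove interstitial cells with brief collagenase treatment, fix lightly and immunostain the unsectioned tubules for ZO1. Acquire confocal stacks through the junctional layer nearest the objective and project them at maximum intensity, omitting the opposite wall so that its signal cannot bridge gaps. An intact network outlines adjoining Sertoli cells, whereas a disrupted one leaves isolated fragments. Inspect several stretches per rat, because junctions remodel through the seminiferous cycle.

The preparation comes from mouse work, so first confirm that vehicle-treated rat tubules give a connected net. Evidence for the approach is qualitative, mild injury may escape it, and germ cell loss may itself change the pattern. Test sealing separately with an interstitial biotin tracer.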